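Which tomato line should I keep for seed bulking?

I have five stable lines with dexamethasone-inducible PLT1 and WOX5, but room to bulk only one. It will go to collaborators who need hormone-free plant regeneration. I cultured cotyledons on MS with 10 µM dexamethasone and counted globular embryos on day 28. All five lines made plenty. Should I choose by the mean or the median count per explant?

Neither will tell you which line makes plants. With 10 µM dexamethasone across the plate, these tomatoes produce abundant globules that fail to become cotyledonary, so you would be ranking arrested growth. Repeat the screen with local induction, which yields fewer embryos but lets them mature.

Cast beads from 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. Steep them for upwards of an hour in liquid MS plus vitamins, 20 g/l sucrose and 0.5 g/l MES (pH 5.8), then again with 10 µM dexamethasone included. Rest one on the upper face of each young cotyledon, **with no dexamethasone or hormones in the agar**. Try two hours of loading and leave the beads until embryos form. Those timings are guesses, so keep them consistent across lines.

Check after four weeks, transfer embryos to inducer-free plates as they become cotyledonary, and expect shoots by roughly week eleven. Choose your line by cotyledonary embryos and, above all, rooted plants per explant. Bead performance has not been quantified, so retain solvent-bead and dexamethasone-plate controls.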